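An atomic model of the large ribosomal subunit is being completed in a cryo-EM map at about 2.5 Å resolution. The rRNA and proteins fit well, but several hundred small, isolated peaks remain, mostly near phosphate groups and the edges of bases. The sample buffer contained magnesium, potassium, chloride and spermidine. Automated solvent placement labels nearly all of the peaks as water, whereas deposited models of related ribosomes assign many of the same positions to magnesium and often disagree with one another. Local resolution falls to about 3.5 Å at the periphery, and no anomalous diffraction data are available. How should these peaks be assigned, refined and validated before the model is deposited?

Assign each peak from its coordination geometry and chemical environment, using density strength as supporting evidence. Deposited models are unreliable guides, because many label potassium and water as magnesium.

1. Finish the macromolecular refinement and check the pixel size, then calculate a difference map, for example with Servalcat. Retain peaks that appear in both half maps.
2. Assign magnesium where ligands are octahedral at about 2.0 to 2.2 Å, typically including phosphate oxygens. At this resolution its waters often merge with the metal, so a fully hydrated ion can appear as a broad peak about 4 Å from the RNA. Model the complete shell where supported.
3. Assign potassium to strong peaks with roughly six to eight irregularly arranged ligands at 2.6 to 3.2 Å, often guanine and uracil carbonyls. Compare with conserved sites identified by long-wavelength anomalous diffraction in Thermus thermophilus ribosomes.
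4. Keep water for weaker peaks with two to four plausible hydrogen bonds at 2.6 to 3.4 Å. These distances overlap with potassium, so coordination number and neighboring donors matter.
5. Consider chloride only near amino groups, amides or basic side chains at 3.1 to 3.4 Å, away from phosphates. Inspect strings of peaks in a less sharpened map, where spermidine may become continuous.
6. Refine with magnesium distance and angle restraints and looser potassium restraints. Then relax them for doubtful sites, since restrained geometry cannot confirm an assignment. A B factor far below its neighbors suggests a heavier species.
7. Validate with MolProbity, CheckMyMetal and Q-scores, inspecting outliers by eye. Refine against one half map and compare with the other to detect overfitting.

Where local resolution is worse than about 3 Å, omit waters and keep only strong ions at well-established sites. Leave ambiguous peaks unmodeled, or use UNX for convincing density of unknown identity. State the criteria in the methods and deposit the half maps, so that others can reassess the assignments.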